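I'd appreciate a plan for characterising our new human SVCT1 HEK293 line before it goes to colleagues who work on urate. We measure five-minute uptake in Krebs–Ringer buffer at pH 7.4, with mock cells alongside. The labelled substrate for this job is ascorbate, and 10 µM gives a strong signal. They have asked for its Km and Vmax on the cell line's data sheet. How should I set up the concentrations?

The natural first choice is a concentration series in your existing pH 7.4 buffer, and that is right here.

A buffer change becomes useful when the substrate is urate, which is hard to dissolve at the millimolar levels needed. SVCT1's five-minute urate uptake is about unchanged at pH 10, so those curves can be run there after a tracer check. You are measuring ascorbate, which dissolves readily at concentrations far above saturation. There is no solubility obstacle, and urate's pH profile should not be borrowed for it.

1. Prepare fresh ascorbate at about eight concentrations from 10 µM to 2 mM, holding pH and sodium constant.
2. Check that five minutes lies in the linear period at both ends of the range.
3. Convert counts to pmol/mg protein/min using each solution's specific activity, and subtract the matching mock rate.
4. Fit v = Vmax × S/(Km + S), extending the range if it does not reach several times Km.

Enter both constants on the sheet with confidence intervals and the assay conditions.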